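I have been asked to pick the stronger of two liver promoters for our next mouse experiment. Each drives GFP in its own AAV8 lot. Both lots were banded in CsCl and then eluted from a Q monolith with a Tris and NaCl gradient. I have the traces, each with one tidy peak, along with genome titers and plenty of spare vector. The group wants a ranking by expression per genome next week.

A quick ranking could credit a promoter for a difference in capsids. These buffers lacked magnesium, so either peak could hide full particles with an externalized VP1 N-terminus and only slightly increased deamidation. CsCl would have kept them too.

I will rerun both lots at pH 9.0 with 10 mM MgCl₂ in both buffers, omit the late peak and neutralize immediately. I cannot assume 2 mM resolves AAV8. The potency penalty is modest and weakly established, so I will test the fractions at matched genome doses before trusting a narrow win.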